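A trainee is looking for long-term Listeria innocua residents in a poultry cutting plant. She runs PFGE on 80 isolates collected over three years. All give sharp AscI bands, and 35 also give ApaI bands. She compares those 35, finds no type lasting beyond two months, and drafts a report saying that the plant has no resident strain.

Question 1. Why might her conclusion be wrong?

Whole clones can be untypeable with ApaI, so the 45 omitted isolates could include a dominant resident.

Question 2. What should she analyse?

She should group all 80 by AscI and reassess recurrence, checking single-enzyme matches by sequencing representatives.

Question 3. How should she handle the failed digests?

She should repeat each once from a fresh plug. If ApaI fails again, although it cuts a control and AscI cuts that plug, she keeps the isolate and makes "ApaI non-typeable" part of its pulsotype.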